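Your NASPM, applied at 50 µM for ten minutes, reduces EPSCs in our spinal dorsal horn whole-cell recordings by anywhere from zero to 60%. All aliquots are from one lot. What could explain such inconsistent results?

The likeliest explanation is real variation between cells. NASPM blocks calcium-permeable, GluA2-lacking AMPA receptors, whose contribution varies with dorsal horn cell type, input and pain state, so zero to 60% is plausible. Sort your results by lamina, cell identity and treatment. You can also measure rectification before NASPM, with 100 µM spermine in the pipette and NMDA receptors blocked. Stronger inward rectification should predict greater block.

Next comes incomplete block, because NASPM is use and voltage dependent. Hold at −70 mV, stimulate throughout at a fixed rate such as 0.1 Hz, and apply for 15 to 20 minutes or until the response plateaus. Keep flow at 2 to 3 mL/min and cell depth similar.

Rundown or polysynaptic input can exaggerate the effect. Require a stable ten-minute baseline, monosynaptic responses and less than 20% change in series resistance, and interleave vehicle controls.

A single lot makes the compound a less likely cause, although handling can differ. Keep single-use aliquots at −20°C and dilute them fresh. If the same working solution gives both strong and absent block, the drug is active. If failures follow an aliquot or day, test fresh stock on a strongly rectifying input, with IEM-1460 as a cross-check.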